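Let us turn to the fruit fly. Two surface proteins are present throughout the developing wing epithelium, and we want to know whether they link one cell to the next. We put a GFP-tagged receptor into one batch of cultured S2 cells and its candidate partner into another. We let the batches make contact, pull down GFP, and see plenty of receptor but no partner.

Remember that wing cells carry both proteins. The receptor might need partner beside it before it can hold a copy across the gap, and our separate batches may have removed that opportunity.

So give the receptor cells HA-tagged partner too, and mix them with cells carrying only V5-tagged partner. Pull down GFP and probe for V5, which only neighbours can supply. Compare against cultures lacking receptor or V5, and against lysates combined afterwards. A specific band appearing only with this new mixture supports a complex that needs partner on both sides.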